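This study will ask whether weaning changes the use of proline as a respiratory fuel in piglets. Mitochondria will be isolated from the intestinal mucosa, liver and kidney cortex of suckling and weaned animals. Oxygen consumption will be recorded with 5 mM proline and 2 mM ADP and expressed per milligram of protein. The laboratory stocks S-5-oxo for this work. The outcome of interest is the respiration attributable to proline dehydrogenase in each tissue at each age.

We will establish that an inhibitor works in each tissue before interpreting any unchanged rate, starting with tetrahydro-2-furoic acid (THFA). S-5-oxo alone could produce false negatives: at 10 mM it inhibits proline respiration in mouse liver mitochondria but essentially spares kidney, whereas THFA acts on both. That knowledge rests on little evidence, so neither compound will be assumed effective in pigs.

For validation, alamethicin-permeabilized mitochondria will receive 10 mM proline with vehicle or equal doses of either inhibitor for 30 minutes at 25 °C. We will stop the reaction with trichloroacetic acid, develop it with 2-aminobenzaldehyde for 30 minutes, and compare absorbance at 440 nm against proline-free blanks.

Respiration will then be measured at 0, 2, 5 and 10 mM THFA, with proline constant and no glutamate, malate or succinate. The primary outcome will be the vehicle rate minus the rate at 10 mM THFA, compared between ages within each tissue.

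S-5-oxo responses will be secondary and will never overrule a validated THFA response. If neither compound inhibits measurable enzyme activity in a tissue, its result will be reported as unresolved.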